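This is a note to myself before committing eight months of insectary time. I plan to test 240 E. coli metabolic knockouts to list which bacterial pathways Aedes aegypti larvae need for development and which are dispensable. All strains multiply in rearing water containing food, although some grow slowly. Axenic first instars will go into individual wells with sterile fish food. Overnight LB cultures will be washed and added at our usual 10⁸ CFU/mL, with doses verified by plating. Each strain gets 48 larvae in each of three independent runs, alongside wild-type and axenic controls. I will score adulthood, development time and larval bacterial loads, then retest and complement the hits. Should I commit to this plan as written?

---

The screen is meant to produce two lists, so both a failure and a success in development must be interpretable. Failures are well covered. Axenic controls expose contamination or food that supports development alone, plating catches dosing errors, and complementation handles secondary mutations. With 144 larvae per strain, replication is ample for large effects.

Calling a pathway dispensable is less secure, because negatives are never revisited. Fish food may supply some missing metabolites, but that only limits the conclusion to this diet. Dissolved LB carryover is removed by washing. However, washing leaves the vitamins, cofactors and other material inside cells grown in rich medium.

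That matters at 10⁸ CFU/mL, which is probably near the density the wells would support anyway. Larvae eat bacteria, and each would receive a large ready-made population that scarcely needs to grow. A mutant supplying only a fraction of the normal amount of a nutrient could still meet demand through numbers. Its pathway would look dispensable in all three runs, with normal larval loads and nothing to prompt a retest. This masking is a risk of unknown size, but it bears directly on half the intended result.

A small inoculum would force the population to build itself in the rearing water, diluting its LB reserves. Every strain multiplies there, so this is feasible. Using only a low dose would create another ambiguity, however, since slow growers might fail through scarcity alone. Keeping both doses, with the planned load measurements, would help separate poor establishment from inadequate provision at normal abundance.

The plan should therefore change before the eight months are committed. Split each strain's 48 larvae into 24 at 10⁸ and 24 at about 10⁴ CFU/mL, with wild type at both doses in every run. This retains 72 larvae per condition without extra wells, at some cost in detecting small effects. Report failure at both doses as a requirement, failure at one as dose dependent, and dispensability on this diet only where development is normal at both.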